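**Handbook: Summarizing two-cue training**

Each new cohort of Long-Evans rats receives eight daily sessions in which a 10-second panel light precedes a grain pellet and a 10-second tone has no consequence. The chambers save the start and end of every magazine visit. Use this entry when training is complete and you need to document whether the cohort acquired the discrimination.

Beam records arise from rats waiting, revisiting or hurrying over. The mixture varies between animals, cohorts and days, so duration alone misses learning.

1. Score each trial's entries, percent time and 10 seconds minus latency (all zero without activity) to cover each habit.
2. Z-score within rat, pooling cues and days to retain their differences.
3. Compute each rat's own first principal component, oriented toward approach, so the weights suit that animal.
4. Report cue differences for this score and all three inputs. Check them against each other, because validation is limited.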